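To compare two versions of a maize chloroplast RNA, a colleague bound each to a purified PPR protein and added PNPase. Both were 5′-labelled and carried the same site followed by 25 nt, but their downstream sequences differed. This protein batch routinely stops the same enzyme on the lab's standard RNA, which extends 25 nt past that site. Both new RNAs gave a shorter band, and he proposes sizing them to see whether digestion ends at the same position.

Go ahead and size both products on one high-resolution denaturing gel, beside a suitable RNA ladder. With a 5′ label, each length gives the position where digestion stopped. Subtract the upstream flank and the site to find how many downstream nucleotides remain.

A tail is a concern when a protein's strength as a barrier is unknown, because PNPase can load there and may sweep through the site. A first test would then use RNA ending within one nucleotide of the site. This batch, however, already stops PNPase on an equally long tail. His design is appropriate, and removing the tails would erase the size change he needs.

He should finish with the normal controls. The shorter bands should strengthen with protein dose and be absent when BSA replaces the protein, which excludes stalling by RNA structure alone. A protein-only lane will reveal contaminating nucleases.

Evidence on which proteins get displaced is sparse and differs between labs, so he should keep the standard RNA on the gel as a check. Matching endpoints would support a shared boundary in vitro, without proving stabilization in chloroplasts.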